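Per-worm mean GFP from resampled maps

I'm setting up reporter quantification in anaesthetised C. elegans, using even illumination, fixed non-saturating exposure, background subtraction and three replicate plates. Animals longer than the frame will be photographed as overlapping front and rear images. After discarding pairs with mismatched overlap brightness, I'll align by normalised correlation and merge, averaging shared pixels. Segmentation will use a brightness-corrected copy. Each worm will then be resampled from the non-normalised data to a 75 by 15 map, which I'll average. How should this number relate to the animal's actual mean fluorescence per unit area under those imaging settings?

The map average should closely track the animal's mean background-subtracted fluorescence per unit area. Illumination is even, exposure is fixed and unsaturated, and the intensities come from the non-normalised data. The brightness-corrected copy only determines the outline.

Stitching could undo this if the overlap were counted twice, if the two images differed in brightness, or if misalignment duplicated or dropped a substantial length of worm. Averaging shared pixels counts each position once and preserves its intensity. Discarding mismatched pairs removes those with appreciable bleaching, focus drift or lamp changes. Normalised correlation only finds the offset and does not rescale the pixel values. In an anaesthetised animal, a remaining error of a few pixels affects roughly a percent or less of the body length, so it may blur the seam but will barely move the mean.

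Resampling likewise replaces pixels with local averages or interpolated values, keeping the intensity scale. If the 15 columns span the local body width, the tapered ends get slightly more weight than their area warrants, which mainly matters for a reporter concentrated in the head or tail. Weighting each row by its width removes that difference.

The straightforward reading holds. Your number is a good estimate of mean fluorescence per unit projected area, in camera units at those settings, and stitched animals can be compared directly with those captured in one frame.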